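To find compounds that stop bacteria secreting proteins, screeners often watch a reporter gene that dims when export is blocked. It catches powerful inhibitors. Modest ones leave it shining, probably because the feedback that dims it engages only after a severe block, and no relaxation of the cutoff can recover them.

Pharmacologists face something similar in blood vessel muscle. A drug can cut signalling through an enzyme, protein kinase A, while the maximal downstream response survives, probably because a small share of the enzyme is sufficient. The mechanisms differ, but each readout is flat across a range in which the underlying activity is falling.

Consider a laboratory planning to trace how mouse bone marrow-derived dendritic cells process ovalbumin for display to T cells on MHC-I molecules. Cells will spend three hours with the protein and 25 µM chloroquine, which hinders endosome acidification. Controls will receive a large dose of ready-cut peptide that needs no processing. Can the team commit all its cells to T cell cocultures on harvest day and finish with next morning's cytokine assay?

Those control cocultures stand where the reporter and the muscle response stood. Flooded with peptide, T cells probably respond fully even if MHC-I has dwindled, while responses to scarce processed peptide decline. The team could mistake a display problem for a processing problem, with no cells left to check.

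In human monocyte-derived dendritic cells, limited evidence shows that this exposure can lower the MHC-I molecule HLA-A2 while the peptide control stays normal. In mouse cells that is only a suspicion, so reserve wells for staining the relevant MHC-I at the three-hour mark, comparing drug with vehicle. Include peptide diluted to match the ovalbumin response. If both are preserved, this confound is unlikely. Otherwise, infer the route from inhibitors that spare MHC-I and viability. Schedule everything with and without the TLR4 stimulant LPS, at 100 ng/ml alongside antigen. It can make presentation proteasome-dependent in the human system, so each state needs its own test here.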